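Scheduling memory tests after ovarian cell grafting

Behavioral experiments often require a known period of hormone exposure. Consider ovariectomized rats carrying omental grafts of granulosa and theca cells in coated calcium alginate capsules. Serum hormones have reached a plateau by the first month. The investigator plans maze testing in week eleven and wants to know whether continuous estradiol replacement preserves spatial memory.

Interpreting the maze requires weekly estradiol measurements through day 90, because exposure may wane from about day 40-60. Unchanged progesterone, low gonadotropins and intact, viable grafts with little scarring can conceal this loss, making reduced dosing look like biological ineffectiveness. Each laboratory must check its own implants, since outcomes differ without known cause and uncoated subcutaneous beads can maintain secretion. When only estradiol declines, gel changes such as calcification deserve attention before luteinization. Include a parallel strontium-gelled group, which on limited evidence may escape both mineral deposits and hormone loss.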